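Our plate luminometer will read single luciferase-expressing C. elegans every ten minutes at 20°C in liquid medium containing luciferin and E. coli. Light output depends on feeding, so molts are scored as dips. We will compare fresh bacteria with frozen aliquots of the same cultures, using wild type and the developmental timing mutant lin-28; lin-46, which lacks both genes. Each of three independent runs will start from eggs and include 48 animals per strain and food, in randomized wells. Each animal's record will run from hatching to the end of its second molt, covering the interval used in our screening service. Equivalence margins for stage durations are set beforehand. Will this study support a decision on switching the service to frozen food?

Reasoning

Light from each well depends on the worm taking in luciferin, and it drops when feeding stops during a molt. Frozen bacteria could change brightness through altered intake or optical density, but our durations come from when the dips begin and end. A brighter or dimmer trace keeps those transitions in the same places, and sealing of the mouth during molting happens on either food. Readings every ten minutes are ample for stages lasting many hours and molts lasting an hour or two, with rounding errors largely averaging out across animals.

The mutant needs more thought, since we are assuming that its dips mark comparable stages. Loss of lin-28 alone skips second-stage cell fates and can end molting early. Loss of lin-46 largely suppresses those defects, however, so we expect both early molts in the double mutant. We are also comparing foods within each strain, which does not require its timing to match wild type.

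Freezing might kill some bacteria or reduce their nutritional value, and any resulting delay is exactly what we want to measure. A shortfall might emerge only in older larvae, which eat much more, and stopping at the second molt would miss it. But the service stops there too, so later differences would not affect its results.

As for precision, we have 144 animals per strain and food before losses, although animals within a run share conditions. Splitting the same cultures between fresh and frozen food cancels much of the batch variation, randomized wells spread out temperature gradients, and three runs show whether the difference repeats. With margins fixed beforehand, noisy data would give an interval too wide to establish equivalence, so noise is unlikely to pass for agreement.

The study should support the decision, and we can proceed as designed with reasonable confidence. If the intervals for the food differences fall inside the margins in both strains, switching the service to frozen aliquots is justified over the period that it measures.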